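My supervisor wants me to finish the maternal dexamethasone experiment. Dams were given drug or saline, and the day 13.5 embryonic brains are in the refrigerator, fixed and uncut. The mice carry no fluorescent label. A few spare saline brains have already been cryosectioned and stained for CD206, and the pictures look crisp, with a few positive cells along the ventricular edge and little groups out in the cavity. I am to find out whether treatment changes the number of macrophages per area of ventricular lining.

Those little groups out in the cavity bother me. In a living embryo most intraventricular macrophages are stuck to the lining, so I am probably seeing cells that broke loose and piled up on the slide. No tissue encloses them, and sucrose, mounting or rinsing could each have shifted them. More cryosections would tell me how many withstand processing. Floating the sections unprotected would just give patchy losses that I could never correct with one factor.

Fortunately the experimental brains are still whole, so this is my plan.

1. I will confirm that the groups are closely matched in stage, since embryos a day younger have far more surface cells.
2. I will mount each brain in agarose, leaving the ventricles sealed, and take vibratome slices of about 500 µm.
3. Straight after cutting, with minimal handling, I will ease drops of fresh agarose onto each slice. Everything depends on this coat, because it holds the cells that the blade has just exposed. My first try will be 2–3% low-melting agarose at around 37°C.
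4. I will flatten it with a coverslip, allow it to solidify, and lift the coverslip away.
5. Leaving the gel on, I will stain for CD206 and ZO-1, plus Iba1 because we lack a reporter. On spare tissue I will test our fixation, the gel and incubations of one to three days, graphing brightness by depth.
6. I will take confocal stacks in the uniformly stained interior, away from either cut face, and score attached cells per ZO-1 area, free cells separately, and wall cells per volume.

I should be cautious, as the evidence behind this is thin and does not establish Iba1 counting or use after a drug that might change adhesion. I will screen both groups for stripped lining, clusters and cells on the glass. I will also request treated and control reporter embryos, so I can see whether individual cells stay put through staining.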